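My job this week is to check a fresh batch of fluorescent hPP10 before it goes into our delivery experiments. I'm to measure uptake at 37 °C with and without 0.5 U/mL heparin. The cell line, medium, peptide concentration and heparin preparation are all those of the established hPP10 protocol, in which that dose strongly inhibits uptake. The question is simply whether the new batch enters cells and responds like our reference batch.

What matters most is keeping to the established conditions, because they are what make this one dose interpretable. I'll run the new and reference batches side by side, each with and without heparin, and include peptide-free cells for background.

Would I ever distrust a lone low dose? Yes, with an unfamiliar protein, cell line or medium. There is a cationic protein whose measured uptake in CHO cells at 37 °C goes up as much as fivefold with a little long-chain heparin and is blocked only with more. Since the mixing ratio doesn't settle which way things go, an untested system would call for a dose series. A claim about needing heparan sulfate would also call for heparinases or deficient cells.

Here, though, the direction is already known for this peptide, at this dose, under these conditions. It is strong inhibition, and I'm only asking whether a new batch reproduces it. I'll use 0.5 U/mL as written and release the batch if its uptake and inhibition match the reference.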